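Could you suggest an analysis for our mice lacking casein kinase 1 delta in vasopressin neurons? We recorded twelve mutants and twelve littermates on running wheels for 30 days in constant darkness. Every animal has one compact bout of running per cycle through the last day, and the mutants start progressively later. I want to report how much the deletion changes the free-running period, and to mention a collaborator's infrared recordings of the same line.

Your wheel records will answer this with a standard period analysis. The choice of assay becomes troublesome when a rhythm is fragile. Mice lacking Bmal1 in these neurons, for instance, tend to keep a faint home-cage rhythm while their running loses its pattern after 10–20 dark days. Your animals still have compact bouts on day 30, and period changes in such robust mutants generally agree between wheels and infrared sensors.

Choose the same stretch of days for all mice, omitting the first few transitional cycles. Run a chi-square periodogram for each animal and take its peak as the period. Confirm that value against a line fitted through activity onsets. Then compare genotypes with Welch's t test, using one value per mouse, and report the difference with its 95% confidence interval. You need no additional cohort.

It is reasonable to cite the infrared recordings alongside yours. Findings on assay agreement vary among laboratories, so check your collaborator's mutant-minus-control difference over matching days before describing the two as consistent.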